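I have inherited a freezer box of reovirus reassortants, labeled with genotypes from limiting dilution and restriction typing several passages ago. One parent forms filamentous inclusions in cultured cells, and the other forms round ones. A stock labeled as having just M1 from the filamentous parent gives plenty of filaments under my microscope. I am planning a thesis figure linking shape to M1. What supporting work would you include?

Include sequences of the passage you imaged and images from newly plaque-purified subclones. Those labels reflect a few restriction sites. The stock could hold an appreciable amount of the other parent's version of any segment, and reassortants often carry substitutions too.

Compare all ten segments with your laboratory's parental stocks, checking the raw data for runs of mixed positions and for new changes. Genotype and image several subclones individually, adding an unrelated M1 reassortant to control for inherited mutations. Until shape follows M1 across them, your caption should call the link provisional.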